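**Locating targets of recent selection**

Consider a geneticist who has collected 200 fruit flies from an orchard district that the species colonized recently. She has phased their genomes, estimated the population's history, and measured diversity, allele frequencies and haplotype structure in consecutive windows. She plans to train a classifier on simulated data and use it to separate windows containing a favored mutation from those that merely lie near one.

A hard sweep caught midway leaves one common haplotype among diverse others, much like a completed sweep's flank. Classifiers taught only completed sweeps usually call such windows linked, and seldom soft, even with the target exactly central.

Therefore, supplement the hard, soft, hard-linked, soft-linked and neutral classes with partial hard, partial soft and a linked version of each. Simulate about 2,000 examples apiece under the population's history, stopping partial sweeps at frequencies from 0.20 to 0.99. Most partial hard sweeps then become detectable, with little loss elsewhere. Because findings vary among laboratories, test both classifiers on held-out partial sweeps.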